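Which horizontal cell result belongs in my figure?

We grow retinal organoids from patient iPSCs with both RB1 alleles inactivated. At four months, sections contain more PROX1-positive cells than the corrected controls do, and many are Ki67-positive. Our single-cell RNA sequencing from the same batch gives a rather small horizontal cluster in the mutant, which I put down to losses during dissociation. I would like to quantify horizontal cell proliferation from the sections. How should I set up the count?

Best answer: Your sequencing may be right. Dividing cone precursors in RB1-deficient human organoids can stain for PROX1, inflating both the horizontal count and its Ki67 fraction. Remove doublets, annotate clusters using many genes, and look for PROX1 and ONECUT1/2 in the proliferating cone cluster.

The essential fix is to read a cone marker in every cell you count. Restain with a nuclear dye, PROX1, Ki67 and RXRγ on one section. Check that RXRγ labels your tumor cells and spares control horizontal cells, and try CRX otherwise. Don't spend that channel on ONECUT1, which the same cone precursors can transcribe.

Score through z-stacks, separating PROX1-positive nuclei into cone-negative candidates and cone-positive cells. Report the Ki67-positive fraction of each class, along with numbers per organoid. For each genotype, the cone-positive share of all PROX1-positive nuclei tells you how contaminated the original count was. LHX1 may be cleaner, but test it the same way.

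Progenitors can also express PROX1, so follow up dividing candidates with VSX2. This exclusion approach lacks formal validation, so see whether the corrected counts move toward your sequencing result.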